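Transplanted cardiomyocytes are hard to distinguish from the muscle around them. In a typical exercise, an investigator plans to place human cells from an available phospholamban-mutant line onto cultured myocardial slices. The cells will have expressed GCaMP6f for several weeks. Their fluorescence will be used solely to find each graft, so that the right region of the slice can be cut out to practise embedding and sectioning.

Sustained GCaMP expression can make phospholamban-mutant heart tissue look healthier, raising its force and reducing several stress markers. Experiments that estimate the severity of the mutation therefore take those measurements from tissues without the sensor.

Here the signal only shows where to cut. Severity is never estimated, and no gap between mutant and control exists in the results to be understated. An unlabelled group would add nothing. Use the labelled cells throughout, locate the flashing patch under the fluorescence microscope, and excise it with a margin of host tissue.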